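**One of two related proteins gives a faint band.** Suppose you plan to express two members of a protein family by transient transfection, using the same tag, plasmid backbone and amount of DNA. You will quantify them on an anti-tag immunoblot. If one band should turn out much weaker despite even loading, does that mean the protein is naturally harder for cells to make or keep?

**Interpretation:** That blot cannot tell you. A backbone can restrict one protein much more than its relative, so sharing it does not remove its influence. In rat 832/13 cells, for example, human G6PC2 lags far behind G6PC1 in pcDNA3.1D but roughly equals it in pJPA5, although both vectors use a CMV promoter.

**Procedure:**

1. Subclone both coding sequences into a second high-expression vector without altering the tags. Move the strong one too, since its level may also change.
2. Transfect the four constructs in parallel, at your normal DNA dose and a reduced one. Use at least two preparations of each plasmid.
3. Blot a dilution series of each lysate so that bright and faint bands are both quantifiable.
4. Correct for loading, then divide the weaker protein's signal by the stronger one's for each vector and dose.

**Action:** If the new vector narrows the gap at both doses, report vector dependence and adopt that vector. If it does so only at the higher dose, suspect that the abundant protein has reached a ceiling. If the gap stays, measure mRNA and protein turnover next.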